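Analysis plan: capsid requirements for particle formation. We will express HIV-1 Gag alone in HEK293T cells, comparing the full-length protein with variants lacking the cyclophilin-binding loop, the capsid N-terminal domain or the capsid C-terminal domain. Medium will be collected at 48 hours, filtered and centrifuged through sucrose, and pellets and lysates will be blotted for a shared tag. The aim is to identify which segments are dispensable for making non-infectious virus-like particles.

The primary endpoint will be recognizable particles by thin-section electron microscopy. Band strength cannot serve this purpose, because Gag that fails to assemble can still pellet in quantity, possibly on membrane fragments.

Three independent transfections will each include full-length Gag and empty vector. Cells from every construct will be fixed at harvest, whatever their blot result. We will survey plasma membrane, cytoplasm and extracellular space, requiring dense shells of about 100 nm in the full-length control.

The secondary endpoint, release of pelletable Gag, will be 100 × (variant pellet/lysate) / (full-length pellet/lysate).

A segment will be classed as dispensable only if its deletion yields spherical buds and free particles as well as a band. A band accompanied solely by broad membrane patches will trigger imaging of the pellet. If that also reveals no particles, the segment will be classed as required in this system, with misfolding left open as the cause. Constructs without usable images will remain unclassified.

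Evidence for misleading bands is narrow, so we assume no particular rate of disagreement between endpoints.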